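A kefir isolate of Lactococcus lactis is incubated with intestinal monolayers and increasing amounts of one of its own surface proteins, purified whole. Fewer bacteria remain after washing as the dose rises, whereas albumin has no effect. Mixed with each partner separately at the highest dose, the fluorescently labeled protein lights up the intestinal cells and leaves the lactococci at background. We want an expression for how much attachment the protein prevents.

Let control attachment be A bacteria per cell. Added protein blocks a fraction f and tethers T extra bacteria, giving N = A(1 − f) + T.

Tethering requires a protein that binds both partners. When it does, T can swamp the blocking, and a fragment that binds only host cells must be tested alongside it. Here the lactococci pick up no protein, so T is negligible and the whole protein serves.

Thus f = 1 − N/A. Take A from the albumin wells and report 100 × f as percent inhibition at each dose.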